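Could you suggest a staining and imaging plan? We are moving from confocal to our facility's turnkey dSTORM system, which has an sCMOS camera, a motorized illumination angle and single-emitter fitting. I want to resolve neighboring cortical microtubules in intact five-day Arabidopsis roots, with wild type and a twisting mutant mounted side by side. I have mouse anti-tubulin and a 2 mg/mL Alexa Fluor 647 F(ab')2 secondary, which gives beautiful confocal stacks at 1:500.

Most people would begin with the confocal dilution, but your 4 µg/mL could leave no recognizable filaments. The cell wall restricts TIRF, and illuminating deeper excites out-of-focus dye on top of autofluorescence. Some dyes are always on, so heavily labeled bundles also give overlapping blinks. Your most important change is to use about a hundredfold less secondary.

1. Fix the roots and digest the walls lightly. Reduce autofluorescence with 1 mg/mL sodium borohydride for 20 minutes.

2. Keep the primary near 1 µg/mL throughout.

3. Start the secondary at 0.04 µg/mL, which is 1:50,000 of your stock. Stain parallel roots at 0.02, 0.1 and 0.4 µg/mL. Incubate for three hours at 37°C, wash and postfix.

4. Mount in switching buffer with beads for drift correction, and set the beam just below the critical angle. Record 20,000-30,000 frames at about 20 Hz, with blinks lasting two to three frames.

5. Calculate precision from σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²), where s is the point spread function's standard deviation, a is pixel size, N is photons per event and b is background noise in photons per pixel. Keep the second term, since it can dominate in roots.

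6. Pick the concentration with the smallest σ that preserves continuous filaments, probably 0.04-0.1 µg/mL. Dilute further if you see haze and overlap. Sparse blinks along broken filaments suggest too little label or damaged structure.

7. Align about 30 isolated, point-like clusters and compare their full width at half maximum with 2.35σ. Both can approach 40 nm, and single microtubules should look 50-60 nm wide.

The evidence for this range is narrow and other labs' results are mixed, so confirm it in both genotypes before collecting your main dataset.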